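Two kinds of dendritic cell, conventional and inflammatory, fall inside the same broad flow cytometry gate. During repeated depletion in inflamed mouse lungs, the first dwindles and the second expands, so the count suggests that nothing happened. An unchanged whole does not establish unchanged parts.

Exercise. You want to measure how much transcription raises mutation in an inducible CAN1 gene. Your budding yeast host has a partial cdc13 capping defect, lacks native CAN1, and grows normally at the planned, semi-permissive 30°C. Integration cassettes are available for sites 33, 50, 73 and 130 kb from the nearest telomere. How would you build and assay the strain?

Solution. The host's apparent health is a collective measurement, and these understate changes limited to a subset. Growth stands in for the broad gate, although here the affected cells are merely too few to notice. Their resected chromosomes would add mutations unrelated to induction, raising your baseline and potentially obscuring the transcription effect.

Despite normal growth, hypermutable single-stranded DNA can run more than 70 kb inward. Anticipate roughly sevenfold, fourfold and twofold increases at the three outer sites, and none past about 90 kb. Integrate at 130 kb. Because reach may vary with allele and arm, confirm that the uninduced rate matches that of a CDC13 strain with the same insertion. Then compare median rates from at least twelve induced and twelve uninduced cultures.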